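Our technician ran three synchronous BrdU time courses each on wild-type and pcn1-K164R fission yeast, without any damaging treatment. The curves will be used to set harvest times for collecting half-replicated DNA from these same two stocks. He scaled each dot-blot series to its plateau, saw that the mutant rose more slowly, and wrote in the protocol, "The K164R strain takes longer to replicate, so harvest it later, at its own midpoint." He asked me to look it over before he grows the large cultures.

His approach is right for the job. This pair of strains misleads when the difference is used to say what PCNA modification does. K164R seems to be a partly defective protein: its slow bulk synthesis is not matched by loss of the ubiquitin ligase Rad18, and its low DNA-bound Polε is not matched by loss of Rad18 or the SUMO ligase Pli1. Someone studying ubiquitylation would need rad18Δ, with its milder picture of late-region delays, reduced loaded PCNA and extra single-stranded gaps.

Here the curves only set harvest times for the very stocks that were measured. The mutant reaches its midpoint when it does, whatever the cause, and his note assigns no mechanism. Ligase deletions could not change the schedule. He should go ahead in the usual way.

1. Confirm that the dots contain equal DNA and that the exposure is within the linear range.
2. Subtract the unlabelled background and divide each value by the plateau for that culture. Make sure the mutant has truly levelled off and that no second round of replication is included.
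3. Interpolate the time at which each curve reaches 0.5. If values a and b bracket it at times t1 and t2, the midpoint is t1 + (t2 − t1) × (0.5 − a) / (b − a).
4. Average the three midpoints for each strain and record their spread.
5. Grow the large cultures with the same medium, temperature, density and synchronisation, and harvest each at its own time.
6. Let a small portion of each culture finish replication, then blot it beside the harvest to confirm that the harvest gave about half the final signal.

Other groups' experience of this allele is mixed, so anyone adopting the protocol should time their own stocks. He has already done that, and I approved the note as written.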